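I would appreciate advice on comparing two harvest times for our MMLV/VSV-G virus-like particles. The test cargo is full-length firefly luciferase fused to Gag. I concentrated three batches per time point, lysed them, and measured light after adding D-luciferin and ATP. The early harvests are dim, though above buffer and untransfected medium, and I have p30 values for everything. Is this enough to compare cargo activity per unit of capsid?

You have what you need. Untagged particle controls matter in lytic HiBiT assays, where MMLV/VSV-G particles can produce signal with the LgBiT detection reagent despite having no tag. Your readout uses intact firefly luciferase and D-luciferin, so that background does not apply.

Subtract the medium blank, check that the readings fall in the linear range, and divide each by the p30 loaded in its well. Compare the harvest times using batches as your replicates, and report the result as luciferase activity per nanogram of p30.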